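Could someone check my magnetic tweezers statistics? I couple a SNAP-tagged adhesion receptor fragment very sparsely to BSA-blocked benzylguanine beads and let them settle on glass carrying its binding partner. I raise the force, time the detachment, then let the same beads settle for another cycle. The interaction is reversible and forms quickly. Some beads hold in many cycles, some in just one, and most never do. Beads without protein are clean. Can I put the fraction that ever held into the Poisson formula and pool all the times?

The beads that held in just one cycle are the thing to look at. A firmly anchored receptor that rebinds quickly should keep coming back. A lone event may instead come from a receptor adsorbed to the BSA, which the magnet then pulled loose. Covalent coupling doesn't rule that out, and your clean control has no receptor to lose. Including those beads inflates your fraction and may shorten your times, since either the bond or the anchor can give way.

Make beads without benzylguanine and put them through the same blocking, full fusion incubation, washing and pulling. Then call a bead active only if it holds in at least two separate cycles. If the new controls manage that, wash harder or raise the threshold. Run enough cycles for a real receptor to average six events, so you miss under 2%.

Leave the once-only beads in your total, report their number, and drop their times. Fit only repeaters that always detach in one step. The evidence for this is qualitative and comes from one actin-binding protein, so let your ligand-free beads show how much it matters for you.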